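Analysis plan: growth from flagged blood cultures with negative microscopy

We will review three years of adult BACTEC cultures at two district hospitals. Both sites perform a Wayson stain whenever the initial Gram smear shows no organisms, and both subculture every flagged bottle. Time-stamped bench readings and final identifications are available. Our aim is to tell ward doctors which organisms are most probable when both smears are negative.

The conventional analysis reports one overall sensitivity and assumes that missed organisms resemble all positive cultures. This fails when differences in miss rates outweigh differences in prevalence, as they can between yeasts and staphylococci. We will therefore analyse every organism group at each staining step.

After excluding quality control samples, we will take the earliest Gram entry, because final reports may incorporate rereading. Groups will be Candida albicans, other yeasts, coagulase-negative staphylococci, other Gram-positive cocci, Gram-negative bacteria and remaining organisms. Each isolate will be coded G if seen initially, W if seen only after Wayson, or M if never seen.

The primary outcome will be each group's proportion of all M isolates. We will explain that ranking through its double-miss rate, M/(G+W+M), and rescue rate, W/(W+M). Rescued, missed and no-growth cultures must together equal all eligible cultures that were initially Gram-negative for any visible organism.

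We anticipate roughly half yeasts, predominantly C. albicans, but support for this expectation is limited. We will report 95% intervals and add earlier years if the ranking is uncertain. This design cannot distinguish Wayson's effect from that of a second look.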